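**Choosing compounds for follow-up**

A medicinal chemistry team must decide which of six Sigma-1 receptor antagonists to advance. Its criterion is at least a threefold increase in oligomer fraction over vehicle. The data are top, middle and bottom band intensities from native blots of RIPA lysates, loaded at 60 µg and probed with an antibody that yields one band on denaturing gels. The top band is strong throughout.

The shortlist depends on excluding the top band, which is probably non-specific despite the clean denaturing result. Counting it can lift the vehicle fraction above one half, making a threefold increase impossible for any compound.

Because this pattern may vary between systems, first blot knockout lysate natively beside wild type. Background persists in the knockout and typically fades with lighter loading. Confirm that the other bands disappear in the knockout and that BD-1047 moves wild-type signal from bottom to middle. Then calculate middle/(middle + bottom) for each lane and apply the threshold.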